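Deleting DNA from a replication origin can pull a PCR measurement site closer to the origin's key motifs. The site reads one point on a peak of newly made DNA, so the shortened origin can look stronger just through spacing.

I also read that waters sampled by plankton survey ships can seem to cool while their region warms, probably because routes drift into colder places. In both cases, I notice, the observation point moves over uneven ground and the movement gets reported as change.

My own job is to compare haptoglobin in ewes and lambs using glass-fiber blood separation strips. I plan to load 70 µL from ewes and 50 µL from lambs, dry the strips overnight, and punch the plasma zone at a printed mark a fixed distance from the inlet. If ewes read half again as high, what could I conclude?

My mark resembles the PCR site, and the red-cell edge the motifs. More blood should push that edge nearer the mark. With human blood, the first 5 mm beyond it can yield almost twice the protein per area, for reasons unknown. For sheep that is only a suspicion, but it would flatter the ewes, so I couldn't claim an age difference.

I'll load equal volumes and map consecutive 5 mm sections, in triplicate, from at least two animals per group. If the human pattern holds, I'll discard the first band, extract 5 to 20 mm whole, and normalize strip-wide offsets to total protein. I'll keep raw values, since ewes and lambs may really differ in total protein.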